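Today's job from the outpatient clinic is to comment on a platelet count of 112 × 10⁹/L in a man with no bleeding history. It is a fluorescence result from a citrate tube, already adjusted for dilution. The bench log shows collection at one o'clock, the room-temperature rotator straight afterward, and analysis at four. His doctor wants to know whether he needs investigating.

Those three hours of turning matter most. Allowing my usual 10–20% would leave him below 150, but rotation promotes clumping and roughly doubles citrate's loss, to around 30%. I get 112 / (1 − 0.30) = 160, so he is probably normal.

Since patients vary, I'll report 112, flag 160 as a rough estimate, and request a fresh, promptly analyzed sample. I want EDTA, which rotation scarcely affects, unless he clumps in it. Magnesium sulfate would have to stay upright and still, because rotating it this long loses about as much as citrate.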